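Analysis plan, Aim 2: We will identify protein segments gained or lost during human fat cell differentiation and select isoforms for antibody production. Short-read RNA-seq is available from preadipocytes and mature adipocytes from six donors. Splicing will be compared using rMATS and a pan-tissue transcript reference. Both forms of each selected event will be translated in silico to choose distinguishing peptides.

Translating every significant event could yield antibodies against isoforms these cells never make. rMATS derives events from the reference, so unexpressed isoforms add calls, both genuine and structurally false, and strict P cutoffs leave some false ones. We will therefore verify both paths before translation. Each must fit a transcript independently observed in these cell types, or have split reads at every defining junction, pooling both stages. A cassette exon's two inclusion junctions will be counted separately. Because this screen is unvalidated, RT-PCR confirmation will precede antibody orders.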